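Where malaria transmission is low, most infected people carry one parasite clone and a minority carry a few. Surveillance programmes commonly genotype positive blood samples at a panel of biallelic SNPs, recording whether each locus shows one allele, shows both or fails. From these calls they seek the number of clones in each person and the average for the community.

Set maxCOI in THE REAL McCOIL's categorical method to the highest clone count that independent local genotyping credibly supports, and keep the starting value, M0, within it. Extra headroom carries a cost, since single-clone samples without any heterozygous calls can receive estimates near a generous cap, especially when missing or minor-allele calls are plentiful. The evidence is from simulations, and too low a cap conceals complex infections, so compare individual estimates across several caps. Accept higher counts only when heterozygosity supports them. If local information is lacking, report the results under each cap.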